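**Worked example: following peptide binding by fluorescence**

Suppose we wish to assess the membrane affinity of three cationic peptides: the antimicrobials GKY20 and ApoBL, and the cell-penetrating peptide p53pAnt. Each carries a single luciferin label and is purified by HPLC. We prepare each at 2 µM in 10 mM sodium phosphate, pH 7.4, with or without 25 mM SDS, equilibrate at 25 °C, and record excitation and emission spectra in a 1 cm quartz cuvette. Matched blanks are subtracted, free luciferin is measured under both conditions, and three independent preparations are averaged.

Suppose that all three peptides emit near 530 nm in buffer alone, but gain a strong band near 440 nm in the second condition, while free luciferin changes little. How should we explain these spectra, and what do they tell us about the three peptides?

I'll start with the label. Excited luciferin hands its phenolic proton to water and emits as the phenolate near 530 nm. Where water is scarce, that transfer slows and the neutral form emits near 440 nm. At 25 mM, SDS is well above its critical micelle concentration, so the blue band suggests labels sheltered in micelles.

If I concluded that all three peptides bind membranes and proved wrong, with every control clean, where would I have slipped? It would be in treating SDS as a membrane. Its micelles are densely anionic, loosely packed and here outnumber the peptides by roughly a hundredfold or more. Almost any strongly cationic peptide will associate with them, carrying its fairly hydrophobic label into the interface. Free luciferin cannot reveal this, because its carboxylate is repelled by the micelles and it has no cationic tether.

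How likely is that here? All three peptides are cationic, so I expect it for each. With so much detergent, weak and strong binders could both be fully bound, and differences in the blue band could simply reflect label position.

I would conclude that all three associate with SDS, placing their labels where excited-state proton transfer is hindered. The spectra neither establish nor rank their affinity for lipid bilayers, and a peptide that barely binds a bilayer could give the same result. To assess that, I would titrate each with liposomes, comparing phosphatidylcholine alone against a mixture containing phosphatidylglycerol at physiological salt, and follow the 440/530 ratio.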